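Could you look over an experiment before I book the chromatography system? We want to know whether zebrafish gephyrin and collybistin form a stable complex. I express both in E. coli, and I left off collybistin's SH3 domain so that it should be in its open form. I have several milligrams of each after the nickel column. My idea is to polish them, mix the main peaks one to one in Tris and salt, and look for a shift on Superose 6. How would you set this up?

The most important change comes at the polishing step. If you keep only gephyrin trimers, expect two separate peaks despite the SH3 deletion, which you might mistake for a species difference. A complex that survives the column needs higher gephyrin oligomers or brain lipids. The likely explanation is that assembly depends on E-domain dimerization, which trimers suppress.

1. Collect two gephyrin pools, the trimers at an apparent 315 kDa and the higher oligomers near 1.2 MDa. Do not discard the latter as aggregate.
2. Dissolve dried Folch fraction I brain lipids in buffer with 1% dodecyl maltoside (DDM).
3. Prepare four mixtures by combining each pool with collybistin, with and without lipid. Use about 17 µM of each protein and of lipid.
4. Incubate for 30 minutes on ice, then centrifuge.
5. Run the supernatants on Superose 6 in reducing Tris buffer, pH 7.5, with 150 mM NaCl. Include 0.01% DDM for samples containing micelles.
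6. Run each protein alone with the same micelles, since lipid itself moves collybistin. Also run the mixtures with DDM only, which should not improve assembly.
7. Compare void peak heights. On gels, divide each protein's void band intensity by its total across the void, free gephyrin and free collybistin fractions.

Expect no complex from trimers without lipid, roughly similar amounts from trimers with lipid and oligomers without it, and the most from oligomers with lipid.

To address the worry that the large pool is denatured, check that it still binds the receptor loop or supports molybdenum cofactor synthesis. Dimerization-deficient gephyrin and the isolated E domain are useful negatives, as neither should assemble even with lipid.

The complex appears larger than 5 MDa, but void elution gives neither true mass nor stoichiometry. The evidence behind these expectations is narrow and may not extend to fish proteins, so run all four mixtures before concluding anything.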